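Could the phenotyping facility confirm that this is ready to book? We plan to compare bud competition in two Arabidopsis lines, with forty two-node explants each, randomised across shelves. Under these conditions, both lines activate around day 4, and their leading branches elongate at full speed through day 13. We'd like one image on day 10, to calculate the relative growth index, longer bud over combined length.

Uneven lighting is the usual concern, but your randomisation covers it. The other thing we consider with any single late image is whether an earlier difference could have evened out before we take it. In bud assays, that happens when the dominant branch stops and the suppressed one catches up, giving a low index despite strong competition.

Such a handover needs the leader to slow before scoring. Yours are still at full speed three days after the image, so a second branch of any size must have grown alongside the first. The endpoint index therefore means what you intend. Go ahead and book day 10, compare the index among explants with an active bud, and report the percentage active as usual.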